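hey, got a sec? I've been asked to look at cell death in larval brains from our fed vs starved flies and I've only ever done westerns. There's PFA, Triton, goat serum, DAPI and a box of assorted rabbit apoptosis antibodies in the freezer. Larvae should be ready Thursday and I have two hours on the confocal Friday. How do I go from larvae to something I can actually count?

Sure! Do a whole mount stain, using cleaved Dcp-1 if it's in the box, or cleaved caspase-3 otherwise. Antibodies against total caspase won't identify dying cells.

On Thursday, dissect about ten stage-matched larvae per group in cold PBS. Tear each in half, turn the front end inside out and leave the brain attached to the carcass, which makes it harder to lose. Fix for 20 minutes in 4% PFA at room temperature, wash three times for 10 minutes in PBS with 0.3% Triton, and block for 30 minutes in that buffer with 5% goat serum. Add primary overnight at 4 °C, around 1:100 for Dcp-1, keeping a few brains without it.

You'll need a fluorescent anti-rabbit secondary and antifade mountant, so borrow those now. On Friday, allow four hours to wash, incubate in secondary (1:500) with DAPI for two hours in the dark, and wash again. Free the brains and mount with tape spacers under the coverslip.

Image one lobe per brain at 20x with 2 µm steps and identical settings, alternating groups and aiming for six to eight each. Count blind with Fiji's Cell Counter and divide by lobe volume, since starved brains may be smaller. Low counts are normal and only a snapshot, because corpses clear quickly. Practice dissecting on spare larvae beforehand.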